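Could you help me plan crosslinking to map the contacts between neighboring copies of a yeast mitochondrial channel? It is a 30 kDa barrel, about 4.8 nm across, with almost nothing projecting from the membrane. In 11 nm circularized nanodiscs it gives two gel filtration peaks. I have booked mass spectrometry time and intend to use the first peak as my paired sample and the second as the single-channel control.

Your sample and control may be swapped, so establish occupancy before crosslinking. Two barrels span 9.6 nm, while your bilayer is only about 9 nm wide. Since the belt cannot lengthen, the second barrel displaces lipid, which can yield a compact oval that elutes later. Provisionally treat the second peak as the paired sample.

This reversal has limited precedent, so save both pools and count barrels in cryo-EM class averages. Cross-check on a calibrated gel, where copies per disc equal twice the channel-to-scaffold molar ratio. Then map contacts in the confirmed two-copy pool.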